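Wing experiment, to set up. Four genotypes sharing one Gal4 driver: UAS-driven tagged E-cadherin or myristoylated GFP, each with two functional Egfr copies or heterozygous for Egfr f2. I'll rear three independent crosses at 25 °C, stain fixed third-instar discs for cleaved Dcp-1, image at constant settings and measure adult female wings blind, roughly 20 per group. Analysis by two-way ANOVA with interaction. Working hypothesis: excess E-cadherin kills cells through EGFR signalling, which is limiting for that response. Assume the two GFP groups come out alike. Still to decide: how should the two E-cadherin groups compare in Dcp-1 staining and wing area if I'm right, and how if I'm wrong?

Imagine you saw a convincing rescue, the GFP groups matched, and the conclusion still proved wrong. The step those controls cannot see is how much E-cadherin the cells carry. If halving Egfr lowered the tagged protein, you would have weakened the insult and mistaken that for weaker downstream signalling. EGFR can influence cadherin trafficking, so the idea is reasonable. However, production here is driven by Gal4, which bypasses the gene's normal transcriptional regulation, and losing one Egfr copy is a mild change. It would have to remove a substantial part of a forced excess, and there is no particular reason to expect that, especially as EGFR activity more often promotes cadherin removal. I consider it unlikely, and the tag lets you compare levels in the discs you are already imaging.

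The other way to be misled is that EGFR normally supports wing growth and survival, so heterozygosity could cost some tissue and conceal a rescue. Your matching GFP groups show that any such baseline cost is small. An effect appearing only with excess E-cadherin would be a real interaction, which your analysis will pick up.

If you are right, the Egfr f2 heterozygotes expressing E-cadherin should have less cleaved Dcp-1 in the driver domain and larger adult wings than the E-cadherin flies with two functional copies. Expect partial rescue towards the GFP values, since one copy remains, and an interaction term for both readouts. If you are wrong, the two E-cadherin groups should show similarly raised Dcp-1 and similarly small wings, with an E-cadherin main effect and no interaction. That would argue against EGFR being limiting at half dose, although it would not exclude its involvement. More Dcp-1 and smaller wings in the heterozygotes would also contradict your hypothesis, suggesting that EGFR protects these cells. I would set it up as planned.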